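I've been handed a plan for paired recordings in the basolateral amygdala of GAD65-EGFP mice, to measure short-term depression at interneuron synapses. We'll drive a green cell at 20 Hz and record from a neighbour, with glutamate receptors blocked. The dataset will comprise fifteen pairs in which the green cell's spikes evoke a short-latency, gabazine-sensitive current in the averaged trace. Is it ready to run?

I pause at a cell-type label being used away from the region that made its name. Such labels can take in strangers, whose properties then contaminate the average. This line is selective in cortex, but something like a third of its green cells in the basolateral amygdala appear to be principal neurons. A study pooling cells by colour would need a local CaMKII stain and separate evidence of each cell's identity.

For that error to arise, though, colour has to decide what counts. Here it only guides the pipette. Every included cell must produce a direct GABA-A current in its partner. A principal neuron can't do that, and with glutamate receptors blocked it can't recruit an interneuron to do it either. The measurement itself identifies the cell, so I'll run the plan as written.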